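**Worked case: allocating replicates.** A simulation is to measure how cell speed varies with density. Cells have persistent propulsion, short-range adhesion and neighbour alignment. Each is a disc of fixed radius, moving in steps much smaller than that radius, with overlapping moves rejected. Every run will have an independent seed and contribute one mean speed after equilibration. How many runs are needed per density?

Treating interacting cells as independent samples is a common mistake, but one value per run avoids it.

Before investing in precision, consider whether moving bodies could evade their obstacles through a defect of representation, since all replicates would share that bias. In Cellular Potts models, speed can increase with crowding, probably because a cell's pixels separate and cross its neighbours. Those models call for an integrity check and a rerun with connectivity enforced.

A disc, though, is only a centre and a radius, and has no parts to separate. Small steps and the ban on overlap also prevent it from jumping through a neighbour.

Ordinary sample-size planning therefore applies. Estimate the between-run standard deviation s from about ten pilot runs per density, choose a target standard error E, and use (s/E)² runs. For an error one fifth of s, schedule 25.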